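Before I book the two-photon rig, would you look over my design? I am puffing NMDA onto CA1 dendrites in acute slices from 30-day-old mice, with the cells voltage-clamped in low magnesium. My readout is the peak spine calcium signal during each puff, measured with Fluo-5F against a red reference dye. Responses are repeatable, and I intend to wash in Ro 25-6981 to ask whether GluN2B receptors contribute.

Ro 25-6981 is the standard choice, and its weakness is that it can miss signaling that needs only agonist binding, such as NMDA-induced spine shrinkage. That endpoint requires a glutamate-site competitor. Your calcium peak depends on ion entry, so go ahead as planned.

Collect baseline responses, wash in 1 µM Ro 25-6981 until inhibition stabilizes, and repeat identical puffs. Calculate the fractional fall in the green transient normalized to red, and compare it with time-matched vehicle controls across animals. A larger fall with the drug supports a GluN2B contribution.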